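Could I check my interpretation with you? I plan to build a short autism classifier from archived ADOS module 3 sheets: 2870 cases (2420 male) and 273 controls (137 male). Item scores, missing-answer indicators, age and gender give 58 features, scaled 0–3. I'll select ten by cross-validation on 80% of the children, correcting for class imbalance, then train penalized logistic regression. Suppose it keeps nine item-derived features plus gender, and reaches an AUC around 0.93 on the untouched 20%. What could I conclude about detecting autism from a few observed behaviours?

I'll start with the child's behaviour and follow it to the AUC. An examiner draws it out over a full session of roughly 40 to 60 minutes, then condenses it into item scores. Keeping nine features discards columns, but each surviving score still draws on that whole session and the examiner's overall impression. The same session probably informed the diagnosis, so some agreement between scores and labels is built in.

Next the sheets enter the archive, where 84% of cases and 50% of controls are male. Could gender be doing the work? Alone, it gives an AUC of 0.5 plus half that difference, or about 0.67, far short of 0.93. If its contribution is roughly independent of the items, I estimate that removing it would cost only 0.01 to 0.02. Class weighting won't remove this shortcut, but it is too small to explain the result. It could still lower girls' scores enough to matter at a fixed threshold.

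Then the sheets become features, and blanks become predictors. If cases and controls came from different collections, a missing-answer indicator could encode paperwork habits. That matters only if such indicators survive with substantial weight, which I can check by reading the final list. Selection stays within the 80%, so nothing leaks into the test set, whose roughly 55 controls give an uncertainty of about 0.03 either way.

I would conclude that a small set of ADOS scores, assuming the nine are actual ratings, separates this archive's cases from its controls well, and mostly through behaviour. I'd report the AUC without gender and within each sex, expecting it to stay around 0.9. That supports a shorter scoring model for verbally fluent children like these. Whether a brief observation would detect autism equally well needs those items collected on their own and compared with an independent diagnosis.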